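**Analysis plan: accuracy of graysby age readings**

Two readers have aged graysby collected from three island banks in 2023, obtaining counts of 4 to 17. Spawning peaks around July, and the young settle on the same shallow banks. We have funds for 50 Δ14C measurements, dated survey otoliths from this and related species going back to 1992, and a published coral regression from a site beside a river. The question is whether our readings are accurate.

We will test the readings against a regional line built from known-age otoliths and measure how far the coral departs from it. A coral can fit tightly yet lie above local fish, even where freshwater might be expected to lower it. For cores matching the coral, estimated minus true age is approximately −(coral − known-age Δ14C)/|slope|. An excess of 5‰ could thus endorse counts about two years short.

1. We will select 28 reference samples from several sites across three decades. These will be whole age-0 otoliths and edges of archived adults, milled about 0.2 mm deep along the ridges beside the sulcus.
2. We will assign each its formation midpoint, regress Δ14C on date and calculate 95% prediction intervals, aiming for a total width near 13‰.
3. We will check why the coral was chosen and which years were sampled, then compare its slope and level with ours over shared years. If it is high, correctly aged fish should fall below it.
4. Because the reference includes related species, we will check that four known-age graysby juveniles lie within the intervals.
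5. We will isolate 18 adult cores by milling and cleaning a channel around each, then measure their Δ14C.
6. Each core's date will be capture year − zone count + spawning fraction + half the period sampled. A twelve-zone fish with a six-month core gives 2023 − 12 + 0.5 + 0.25 = 2011.75.
7. We will total the squared core residuals from the otolith line, repeating with all ages moved one, two and three years each way. The readings are supported if zero gives the smallest total, and too low if adding years does.

Adjacent shifts may nearly tie, leaving a one-year bias possible. Support for this approach comes from few species and ages up to about 20. Estuarine, deep or upwelling nurseries can deplete cores and make correct counts look excessive, so any doubt about nursery habitat will make the outcome inconclusive.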